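An enzymologist naturally assumes that a purified enzyme is uninhibited until inhibitor is added. Yet human UDP-glucose dehydrogenase made in bacteria arrives gripping a bacterial molecule that mimics its natural inhibitor. Its slow start looks intrinsic, but disappears when a borate wash dislodges the passenger.

An immunologist likewise treats cells given no protein as a blank when testing T cell recognition. But if those cells make the protein themselves, they probably display its fragments already. Feeding them more can add so little that a real response is dismissed.

In each case, the sample labelled untreated appears to have been dosed by its own biology.

**Exercise.**

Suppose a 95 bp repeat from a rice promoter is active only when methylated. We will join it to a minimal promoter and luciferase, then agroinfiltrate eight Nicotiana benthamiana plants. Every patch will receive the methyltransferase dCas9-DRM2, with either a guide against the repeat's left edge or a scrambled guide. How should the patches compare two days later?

**Solution.** The blank spends two days inside a host capable of applying the treatment, and whatever the host applies shrinks the measurable difference. The leaf corresponds to the bacteria or the displaying cells, and its methyl marks to the passenger or the fragments. Both patches may therefore be bright, inviting the false conclusion that methylation does nothing. Host methylation is a probable explanation for such behaviour, although weak DRM2 could also give equal patches.

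Unlike a bound inhibitor, methyl marks cannot be washed off, so include a targeted demethylase, dCas9-TET1. Add a central guide and test each guide alone, because the edge may miss the relevant sites. Divide the targeting-to-scrambled ratio for active TET1 by that for dead TET1. For this repeat, successful demethylation should give a value below one. Confirm by bisulfite sequencing, and if baseline methylation leaves little to add, move the methyltransferase test to methylation-free budding yeast.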